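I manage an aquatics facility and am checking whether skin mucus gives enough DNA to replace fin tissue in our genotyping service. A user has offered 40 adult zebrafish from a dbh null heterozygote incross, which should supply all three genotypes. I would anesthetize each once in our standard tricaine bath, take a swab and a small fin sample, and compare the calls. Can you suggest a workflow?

Change the bath before you begin. The standard 0.16 mg/ml often kills adult dbh homozygotes, whereas they survive 0.08 mg/ml. You expect about ten, and you will only learn which they are after exposure, so the whole group needs the lower concentration.

1. Make 400 ml from 8 ml of buffered 4 mg/ml tricaine and 392 ml of system water.
2. Lay out swabs and labeled tubes beforehand to keep the procedure brief.
3. Anesthetize fish individually. Sample once balance and the tail pinch response are gone but breathing remains regular.
4. Accept slower induction without topping up the drug. Recover any fish that keeps reacting, and discuss it with your veterinarian.
5. Place sampled fish in clean system water at once, irrigating the gills if needed. Confirm normal swimming, then revisit them later and the next day.

No dose-response curve supports this value, so compare recovery times and any deaths by genotype. Losses clustered in homozygotes would implicate the procedure. When returning the fish, recommend heterozygous breeders, because homozygotes sometimes die around the time of mating.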